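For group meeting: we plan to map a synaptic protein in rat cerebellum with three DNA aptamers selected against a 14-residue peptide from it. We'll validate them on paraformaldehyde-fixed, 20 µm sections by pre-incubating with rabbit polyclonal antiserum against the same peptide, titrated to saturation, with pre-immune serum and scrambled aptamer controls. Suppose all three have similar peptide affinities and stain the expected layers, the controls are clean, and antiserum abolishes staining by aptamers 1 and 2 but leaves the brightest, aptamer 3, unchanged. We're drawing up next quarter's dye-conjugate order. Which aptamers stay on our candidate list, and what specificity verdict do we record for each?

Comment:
Losing the signal from aptamers 1 and 2 is what we would expect if they bind the intended sequence in tissue. Clean pre-immune controls argue against serum nucleases or general protein coating as the cause, and clean scrambled controls argue against indiscriminate DNA sticking. The harder question is how much the failure to block aptamer 3 tells us.

Too little antibody or poor penetration through 20 µm seems an unlikely explanation, because the antiserum was saturating and removed the other two signals from equivalent sections. Nor have we much reason to think that aptamer 3 simply outcompetes it, given the similar peptide affinities. Brightness and the expected layers cannot settle matters either, since many synaptic proteins share that cerebellar distribution.

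What remains is whether the antiserum must cover every site an aptamer could use. Fourteen residues is small beside an antibody footprint, so we would usually expect obstruction, and off-target binding is a real risk. However, saturation only means that the antibodies have filled the sites they recognise. An antipeptide serum can be dominated by one end of the sequence or one conformation, while aptamers are selected without that immune bias. In fixed tissue, some copies may also be chemically modified or packed into crosslinked synaptic complexes that exclude IgG. If aptamer 3 alone recognises those copies, it could be both brighter and resistant to blocking while binding the correct protein. Its completely unchanged signal makes us wary, but this experiment cannot separate that explanation from cross-reaction.

We will keep all three as candidates, recording 1 and 2 as having specificity supported by competition, and 3 as unresolved. We are fairly sure of the first two and will order their conjugates for mapping. Before buying a full batch of aptamer 3, we will use existing stock on identically fixed rat neurons with and without knockdown of the protein, and add it to the order only if its staining falls with the target.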